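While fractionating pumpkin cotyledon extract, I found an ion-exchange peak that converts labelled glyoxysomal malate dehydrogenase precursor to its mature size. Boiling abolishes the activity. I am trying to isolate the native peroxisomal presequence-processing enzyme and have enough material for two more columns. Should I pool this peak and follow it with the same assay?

Change substrates before pooling, or you could purify the wrong enzyme. An unrelated cysteine endopeptidase can produce that same band, as can DEG15 working as a general protease. Boiling would stop either.

Rescreen all fractions with thiolase and glyoxysomal citrate synthase precursors, alongside buffer controls and mature markers. Follow only fractions that convert both into discrete mature products. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA, since chelator sensitivity strengthens the identification, although these conditions need validating. Do not rely on bacterial DEG15 as your positive control, because it may fail even with those additions.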